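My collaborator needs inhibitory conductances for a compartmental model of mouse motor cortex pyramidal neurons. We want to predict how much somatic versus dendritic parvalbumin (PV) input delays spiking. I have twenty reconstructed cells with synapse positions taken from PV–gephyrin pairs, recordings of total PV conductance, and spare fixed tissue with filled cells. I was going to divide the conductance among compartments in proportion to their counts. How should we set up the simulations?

Recount the synapses without requiring gephyrin before you allocate any conductance. In the spare tissue, score PV boutons containing synapsin or VGAT that appose GABA-A receptor α1 on the filled cell, starting with a maximum 3D gap of 0.15 µm.

Expect your present maps to omit something like a fifth to a third of somatic synapses, while dendrites lose nearer a tenth. Fitting the total conductance would conceal this error while assigning too much inhibition to dendrites.

Next, establish what the new rule misses in each compartment, ideally against electron microscopy. Estimate accidental matches by displacing the receptor image, and compute:

N = (scored synapses − accidental matches)/that compartment's detection rate.

After scaling sampled counts to the whole cell, give the soma the fraction N_soma/(N_soma + N_dendrites) of total conductance. Do not simply rescale your old maps with my figures, which derive from few mice and another cortical area.

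Finally, proportional allocation assumes equal synaptic strength. Boutons without detectable gephyrin tend to be smaller, and their function is untested. Simulate a range of weights for them, and report how much the predicted spike delay moves.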